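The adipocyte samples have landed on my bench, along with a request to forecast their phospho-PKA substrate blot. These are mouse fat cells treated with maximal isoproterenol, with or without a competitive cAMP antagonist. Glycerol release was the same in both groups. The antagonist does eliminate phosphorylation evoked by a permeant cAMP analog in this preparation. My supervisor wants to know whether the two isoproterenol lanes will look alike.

I should forecast a partial drop in phosphorylation despite the intact glycerol release. Lipolysis can reach its ceiling with only some PKA active, so its plateau says little about the many substrates summed on a blot.

I will run basal and isoproterenol lanes with and without antagonist, plus analog controls matched for uninhibited signal. The fraction lost is 1 − (rise above basal with antagonist)/(rise above basal without it). I am borrowing this expectation from limited smooth muscle evidence, so those lanes must establish how large any drop is in fat cells.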